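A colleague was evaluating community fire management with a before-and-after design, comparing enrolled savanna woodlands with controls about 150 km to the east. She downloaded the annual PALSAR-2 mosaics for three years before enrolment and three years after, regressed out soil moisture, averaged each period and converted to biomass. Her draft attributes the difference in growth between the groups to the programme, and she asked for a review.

At that separation, enrolled sites and controls lie on different satellite paths, so treatment is confounded with acquisition date. An offset of 0.5 dB is 12% in power, enough to pass for a management effect. Her regression may leave it in place, because mosaic stripes can be poorly related to soil moisture, probably in part because the provider has already adjusted the paths. Averaging merely dilutes them.

She should let the changes identify the suspect acquisitions. At one hectare, calculate annual percentage change in linear power for all nine before–after pairs. In windows spanning three or four paths, divide each map by days between acquisitions. Summarise each segment by its lower quartile, upper quartile and share of wooded pixels above the all-pair median. Flag segments outside the window's 10th–90th percentiles on any measure. Move the window in thirds, and mask areas flagged more than half the time.

She should then rebuild both averages, weighting each year by its surviving pairs at each pixel. Before re-estimating the effect, she should confirm that seams have faded and known clearings remain. Bias lasting a whole period will still escape detection.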